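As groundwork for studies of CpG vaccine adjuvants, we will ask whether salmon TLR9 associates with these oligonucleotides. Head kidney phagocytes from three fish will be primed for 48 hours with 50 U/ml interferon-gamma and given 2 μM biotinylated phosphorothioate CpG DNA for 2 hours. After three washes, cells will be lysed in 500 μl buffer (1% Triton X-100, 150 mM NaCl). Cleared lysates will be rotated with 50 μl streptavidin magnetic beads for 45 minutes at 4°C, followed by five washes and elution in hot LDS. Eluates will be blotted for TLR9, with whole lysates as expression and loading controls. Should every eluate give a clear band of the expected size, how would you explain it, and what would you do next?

Over 48 hours of interferon-gamma priming, the phagocyte is likely to increase its TLR9. Once oligonucleotide arrives, it is endocytosed within minutes, and two hours allows ample delivery to the acidic compartments where TLR9 works. Washing removes free DNA but leaves the internalised pool.

At lysis, the receptor loses its membrane and its acidic surroundings, and meets DNA released from every compartment. Existing complexes may loosen, while new ones can form during clearing and the 45-minute rotation. If roughly 1% of a 1 ml dose were carried over, the lysate would contain about 40 nM oligonucleotide, plausibly enough for a sticky phosphorothioate backbone to find new partners. This limits claims about where binding began or whether it needs CpG motifs, although a complex formed in the lysate is still an association.

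The receptor next meets the beads, and could adhere to their surface or to the tag. However, TLR9 has no expected affinity for biotin, which is largely buried in streptavidin, and weak adsorption would have to survive five washes well enough to give a clear band from every fish. That is much less likely than capture of a DNA-binding receptor through DNA.

The best explanation is therefore that salmon TLR9 associates with the oligonucleotide, directly or within a complex. The next pull-down should include cells given no oligonucleotide or an unbiotinylated version, which should yield little TLR9, and a biotinylated GpC phosphorothioate control to test sequence dependence. Adding excess unlabelled oligonucleotide at lysis, alongside a sample given probe only after lysis, would help establish how much complex existed in the living cell. Colocalisation microscopy and induction of interferon or cytokine genes would then connect the association to adjuvant activity.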